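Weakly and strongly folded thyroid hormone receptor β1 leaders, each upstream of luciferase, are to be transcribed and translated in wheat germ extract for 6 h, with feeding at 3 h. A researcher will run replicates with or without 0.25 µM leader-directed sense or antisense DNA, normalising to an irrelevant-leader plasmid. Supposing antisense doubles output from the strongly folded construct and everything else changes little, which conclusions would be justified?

Short DNA could in principle alter luciferase output regardless of sequence, for instance by binding inhibitory proteins in the extract. If that were happening, the sense DNA at the same concentration should have a similar effect, and the other constructs should respond too. Neither occurs, and normalisation to the irrelevant leader removes any general change in extract activity. A nonspecific DNA effect therefore does not explain the doubling.

The increase requires both the antisense sequence and the strongly folded leader. This is the pattern expected if the DNA pairs with that leader and disrupts an inhibitory structure, while the weakly folded leader has little inhibition to relieve. Because transcription and translation occur together, the measurement is of overall expression, and RNA levels would be needed to assign the whole gain to translation.

The researcher can conclude that the antisense DNA specifically enhances expression from the strongly folded leader about twofold in this extract, consistent with relief of a structural barrier to translation.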